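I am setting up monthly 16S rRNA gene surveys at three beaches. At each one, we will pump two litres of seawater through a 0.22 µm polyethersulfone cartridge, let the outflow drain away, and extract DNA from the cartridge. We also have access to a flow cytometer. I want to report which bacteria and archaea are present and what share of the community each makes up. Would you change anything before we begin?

Save the outflow, because it probably contains about a tenth of your prokaryotes. Plan on 9-15% for polyethersulfone. The escaping cells are unusually small and are enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so the cartridge alone will tend to underrepresent those groups.

Catch the outflow in a clean container, collect its cells on a 0.1 µm filter, and sequence that alongside the cartridge. A few bacteria will escape even this filter.

The expected range is based on little sampling, so count whole water and outflow each time, with a threshold that captures dim cells. Dividing the outflow count by the whole-water count gives the passing fraction, f.

For a rough combined share of each taxon, add (1 − f) times its cartridge share to f times its share on the finer filter. Do not pool the reads equally, since the fractions represent very different numbers of cells.

Most abundant taxa should appear on both filters, so expect your proportions to change more than your list of names.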